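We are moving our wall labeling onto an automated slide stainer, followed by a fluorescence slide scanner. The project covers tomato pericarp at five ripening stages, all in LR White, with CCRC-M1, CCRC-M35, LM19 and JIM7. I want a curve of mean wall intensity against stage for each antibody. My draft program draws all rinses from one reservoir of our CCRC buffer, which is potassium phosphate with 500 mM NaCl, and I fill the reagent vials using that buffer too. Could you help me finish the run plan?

Give LM19 and JIM7 their own wash supply containing 100 mM NaCl, and make up their anti-rat secondary vial in that same buffer. At 500 mM, LM and JIM antibodies can bind weakly or variably, whether the rinsing is done by hand or by machine. The scanner would record that lost signal as though the walls differed, while the mouse CCRC slides made the run look sound.

Set up the instrument as follows.

1. Fill two reservoirs with 10 mM potassium phosphate, pH 7.2. One takes 5.84 g/L NaCl (100 mM) for the rat antibodies, and the other takes 29.2 g/L (500 mM) for the CCRC antibodies.
2. Put the groups on different slides and programs. If there is only one wash line, run them separately, flushing and priming between runs.
3. Keep your normal blocking and primary steps. Matching those vials to the wash buffer is a reasonable extra safeguard.
4. Check that every buffer rinse in the rat program draws from the low-salt supply, including any default rinses.
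5. Lock each antibody's buffer for all five stages, and list it in your report.

Do a pilot before committing the series, because this guidance comes from informal observations on Arabidopsis, and some antibodies may be unaffected. Send replicate consecutive sections through both salt concentrations with the same antibody lots, dilutions and incubation times, and turn off automatic exposure. Load known positive tissue and no-primary slides under each condition so that extra background is not counted as recovery.

Stronger specific labeling at 100 mM shows that salt was limiting, and any earlier high-salt runs of that antibody need repeating. Positive tissue that is dim under both programs calls for checking the secondary and primaries. If that tissue is bright at 100 mM but one ripening stage remains dim, report fewer accessible epitopes at that stage. Changes in esterification or masking could cause this without any loss of pectin.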